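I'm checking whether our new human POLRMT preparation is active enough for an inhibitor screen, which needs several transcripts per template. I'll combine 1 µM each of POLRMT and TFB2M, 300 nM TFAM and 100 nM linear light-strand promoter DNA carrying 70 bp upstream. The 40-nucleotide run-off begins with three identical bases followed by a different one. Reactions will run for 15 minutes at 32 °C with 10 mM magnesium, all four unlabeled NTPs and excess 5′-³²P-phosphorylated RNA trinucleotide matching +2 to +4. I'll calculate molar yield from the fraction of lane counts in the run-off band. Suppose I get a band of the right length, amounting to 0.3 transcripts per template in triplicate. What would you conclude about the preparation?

A yield of 0.3 transcripts per template means 30 nM of labeled run-off from 100 nM DNA. Taken at face value, that falls well short of several rounds, so I need to be clear about which molecules are being counted.

The label is on the trinucleotide, and a transcript becomes visible only if it starts with that primer. Yet all four NTPs are present, so POLRMT can also initiate normally at +1 and make essentially the same RNA with no label. The screen needs total transcripts, whereas this band reports only the primed share. Having primer in excess over template does not ensure that it outcompetes the initiating nucleotides. If it starts one transcript in ten, the true yield is three per template. If it starts nearly all of them, the yield really is poor.

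Could the repeated bases cause misalignment? The primer includes the different base at +4, which should favour a single register, and a shift of one nucleotide would hardly change the counts anyway. The fraction of lane counts is also a sound measure of primer incorporation, provided that unused primer stays on the gel and its input is known.

The reaction conditions give me little reason for suspicion. The upstream DNA accommodates TFAM, threefold TFAM over template is reasonable, and polymerase and TFB2M are plentiful. The magnesium, temperature and time should permit repeated initiation. Agreement among triplicates shows precision, but each replicate would miss the same unlabeled share.

I would conclude that the preparation makes promoter-directed run-off and that 0.3 per template is a lower bound, which neither qualifies nor disqualifies it for the screen. My one check would be to repeat the reaction without the trinucleotide, using α-³²P-UTP of known specific activity and correcting for the number of uridines in the product, and to proceed if that shows several transcripts per template. I am confident that the present design cannot establish poor turnover, though I cannot tell how large the undercount is.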